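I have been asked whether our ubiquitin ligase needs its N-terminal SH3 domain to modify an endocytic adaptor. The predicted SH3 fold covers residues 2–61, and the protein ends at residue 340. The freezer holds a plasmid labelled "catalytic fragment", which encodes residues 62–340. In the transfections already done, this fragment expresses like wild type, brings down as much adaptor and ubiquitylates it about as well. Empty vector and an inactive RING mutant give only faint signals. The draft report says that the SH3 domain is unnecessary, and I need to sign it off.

Could the construct be telling me about something other than the SH3 domain? That happens when a fragment drops a linker along with the domain, so that the domain gets blamed for losing contacts the linker supplied. It also happens when a mutated domain stays attached and impairs an enzyme that would work without it. Both make a dispensable domain look essential, and either would send me off to build a precise deletion.

Here the fold ends at 61 and the fragment begins at 62. Whatever the tube says, it retains every residue after the domain, and there is no damaged fold left to interfere. It also works, so I have no loss of activity to explain. Binding and modification were measured separately, expression is comparable, and the two negative controls show that endogenous ligases cannot account for the signal.

The ordinary reading stands, and no new cloning is needed. I will sign off on the statement that the SH3 domain is dispensable for binding and ubiquitylating this adaptor under our transfection conditions.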